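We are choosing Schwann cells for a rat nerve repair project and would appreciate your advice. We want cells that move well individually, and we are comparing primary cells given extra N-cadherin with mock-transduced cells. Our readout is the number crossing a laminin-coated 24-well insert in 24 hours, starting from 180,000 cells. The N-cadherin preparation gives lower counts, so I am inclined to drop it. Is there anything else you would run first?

Keep it until you have measured it with the cells spaced apart. Your load covers most of the membrane even before the cells spread. Extra N-cadherin may anchor them to their neighbors, leaving fewer to cross regardless of how well each can crawl. This can invert a ranking, although the evidence for that is narrow and comes from cancer cells, so check it in yours.

Give both preparations about 20,000 cells per insert, and run companion inserts at 200,000 with the same coating. Fix sets at 4, 8 and 16 hours, keeping under the doubling time. Before removing the cells on top, check whether they are still mostly solitary. Your endpoint is the earliest one that is countable while both lightly seeded preparations pass that check. Should counts be thin, image the entire underside and add replicate inserts before considering more cells or hours.

At that endpoint, divide N-cadherin counts by mock counts separately for each load. Agreement argues against a crowding effect. If the ratios diverge, record both and choose your cells using the lighter load.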